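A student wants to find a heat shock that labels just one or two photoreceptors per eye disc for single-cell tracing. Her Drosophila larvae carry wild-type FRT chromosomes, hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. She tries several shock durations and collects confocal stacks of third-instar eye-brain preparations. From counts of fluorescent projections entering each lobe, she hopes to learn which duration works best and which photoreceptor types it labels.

The usual approach treats every green projection as clonal, but this overcounts by one per hemisphere, as much as the signal she wants.

**Question 1. What should she see when no clone has formed?**

She should see one GFP-positive bundle passing through the optic stalk into the lobe, without labeled retinal growth cones in the lamina or medulla. This is Bolwig's nerve, which serves the larval eye and expresses the reporter even with Tub-Gal80 present. An ineffective shock could thus seem to give perfect single-axon labeling.

The expectation rests on limited qualitative evidence, and the mechanism is untested. She should confirm it in unshocked siblings carrying every transgene. Siblings lacking GFP reveal nothing but autofluorescence.

**Question 2. How does she obtain a true count?**

She images the entire disc, stalk and lobe, then locates the nerve before anything else. It travels from near the mouth hooks across the eye-antennal disc and down the stalk to the larval optic neuropil. None of its cell bodies lie in the disc. Failure to find it calls for checking dissection damage, stack depth and the presence of driver and reporter.

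She leaves the nerve out and accepts only axons connected to green disc cell bodies, which is practical while clones are sparse. An unlabeled disc must give a count of zero. Such a sample belongs in her data, since missing Gal80 is suggested by labeling throughout the photoreceptor field.

**Question 3. How can she tell which types she has labeled?**

She uses nuclear Senseless to recognize R8 and Ro-tau-lacZ to recognize R2-R5. Depth alone misleads, because the nerve passes the lamina, as do a few normal R2-R5 axons beside it. Ro-tau-lacZ also stains the nerve, so a deep bundle bearing both labels does not demonstrate a targeting error. Any mutants she examines later will need wild-type controls scored by these same rules.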